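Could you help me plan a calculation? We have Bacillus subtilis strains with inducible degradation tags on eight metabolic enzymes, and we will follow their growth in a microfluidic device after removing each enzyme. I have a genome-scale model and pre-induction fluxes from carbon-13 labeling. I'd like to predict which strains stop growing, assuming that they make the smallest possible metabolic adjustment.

Labeling data become fluxes through a fit to reactions as written, so halving an equation's coefficients doubles its reported rate. Summed flux distances, whether absolute or squared, inherit that arbitrary choice, and it can flip a prediction of arrest. Compare metabolite turnovers, which are unaffected.

First, make all fluxes nonnegative by splitting reversible steps. Next, express each internal metabolite's turnover as Σ(coefficient × flux) across reactions that make it. Finally, close the degraded enzyme's reactions and minimize Σ|turnover − pre-induction turnover| within steady-state constraints and bounds. Zero biomass flux predicts arrest.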